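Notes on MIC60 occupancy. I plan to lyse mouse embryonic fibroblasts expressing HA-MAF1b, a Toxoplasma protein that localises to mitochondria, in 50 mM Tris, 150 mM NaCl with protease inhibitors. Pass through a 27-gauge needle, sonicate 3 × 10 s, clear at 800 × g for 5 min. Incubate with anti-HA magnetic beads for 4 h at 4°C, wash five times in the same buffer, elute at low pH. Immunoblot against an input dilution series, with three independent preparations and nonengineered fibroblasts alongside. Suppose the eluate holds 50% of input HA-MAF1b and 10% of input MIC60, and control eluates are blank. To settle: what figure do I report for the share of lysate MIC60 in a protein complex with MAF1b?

The tempting calculation is to divide 10% MIC60 recovery by 50% bait recovery and get 20%. But my blot responds to any MIC60 that stays on the beads, so I need to ask what could hold it there.

There is no detergent anywhere in this protocol. Needle passage and sonication break mitochondria into vesicles and fragments without dissolving their membranes, and 800 × g removes nuclei and large debris while leaving those fragments in suspension. An anti-HA bead that catches MAF1b therefore catches its whole piece of membrane. MIC60 is an inner membrane protein, but it is concentrated at contacts with the outer membrane, so it is well placed to come along. Five detergent-free washes won't separate them.

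Could that account for the whole signal? If MAF1b never touched MIC60, capturing half the bait could still easily bring down a tenth of the MIC60 on shared fragments. The blank controls don't help, because without HA the beads have no handle on those membranes. They exclude direct sticking to beads, while the dilution series and repeat preparations would simply measure the membrane carryover accurately.

I can't report a share in a protein complex from this experiment. I can say that 10% of input MIC60 was recovered with 50% of HA-MAF1b from a detergent-free homogenate, which is compatible with no complex at all. To go further, I would solubilise with a mild detergent such as 1% digitonin, clear at about 100,000 × g, and repeat the pulldown with detergent in the washes. I would include an unrelated HA-tagged outer membrane bait and blot for abundant bystanders from both membranes. If MIC60 is then recovered selectively, I can correct for bait recovery and report the share of solubilised MIC60 in complexes that survive extraction and washing.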